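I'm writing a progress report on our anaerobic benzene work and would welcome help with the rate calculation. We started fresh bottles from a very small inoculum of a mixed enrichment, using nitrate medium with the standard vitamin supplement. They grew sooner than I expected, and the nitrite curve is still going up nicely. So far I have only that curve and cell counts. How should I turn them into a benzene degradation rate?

Please leave the rate out for now. Write that the cultures reduce nitrate and have probably consumed little or no benzene. With a tiny inoculum, other organisms can flourish first and release substantial nitrite. Timing suggests that they use the vitamins, though this is unproven. Benzene tends to disappear later, as nitrite production eases. A stoichiometric conversion would invent consumption now and, after background subtraction, could understate it severalfold later.

Get your rate from gas chromatography on plenty of replicates, accompanied by bottles lacking inoculum, benzene or vitamins. Follow nitrate and nitrite in each. Graph nitrite against nitrate used, find where they stop matching, and check on a benzene-versus-nitrite graph that loss begins there.

Because lags differ, pool bottles by extent of degradation. Follow likely degraders by scaling total counts by their copy-number-corrected 16S fractions.

Then calculate electrons accepted, assuming denitrification, as 2 × nitrite formed + 5 × (nitrate used − nitrite formed). Whatever exceeds the benzene-free bottles should fit 30 electrons per benzene lost, once biomass is allowed for.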